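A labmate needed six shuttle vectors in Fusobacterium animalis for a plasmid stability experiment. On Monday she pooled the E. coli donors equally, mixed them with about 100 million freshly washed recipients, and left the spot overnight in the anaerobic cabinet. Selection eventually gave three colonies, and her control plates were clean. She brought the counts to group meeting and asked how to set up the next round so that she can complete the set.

Treat the recipients with 12% ethanol for 15 minutes, wash them, and only then add the donors. Efficiency may rise about fourfold, a benefit she should not expect from conventional heating at 42°C.

She must scale up too, because untreated cells give just one to ten transconjugants per 100 million. Six vectors need about 6 × ln(120), or 29, independent transconjugants for a 95% chance of full recovery, so three billion recipients is a sensible target. Since ethanol's benefit is documented for only one strain, she should compare total colonies from treated and untreated portions.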